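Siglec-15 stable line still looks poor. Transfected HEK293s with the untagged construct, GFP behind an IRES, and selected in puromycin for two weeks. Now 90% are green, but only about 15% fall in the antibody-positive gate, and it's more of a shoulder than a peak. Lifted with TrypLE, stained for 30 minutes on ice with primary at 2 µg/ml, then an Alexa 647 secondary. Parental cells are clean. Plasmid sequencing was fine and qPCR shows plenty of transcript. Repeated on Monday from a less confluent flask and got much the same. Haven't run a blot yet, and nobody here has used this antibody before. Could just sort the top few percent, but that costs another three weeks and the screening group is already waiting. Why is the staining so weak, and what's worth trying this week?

My best bet is that little Siglec-15 is reaching the surface. Its transmembrane lysine pairs with DAP12 or DAP10, which HEK293s essentially lack, and this can limit surface expression despite abundant transcript. Next comes the untested antibody, which may be too dilute or poor on native protein, followed by epitope loss from TrypLE.

Today, lift cells with EDTA alongside TrypLE and titrate the primary from 0.5 to 20 µg/ml. Stain both intact and fixed, permeabilised cells, with parental controls, and check that the antibody recognises the extracellular domain. Strong staining only after permeabilisation points to retention, while rescue by EDTA or more antibody gives you an immediate fix. If everything is weak, try a flow-validated clone and blot a lysate.

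In parallel, transiently transfect the line with DAP12 or empty vector and stain at 48 hours. If the shoulder becomes a peak, add DAP12 stably under a second selection marker, and offer the screeners transiently transfected cells meanwhile. If they only need binding, a lysine-to-alanine mutant or the ectodomain on a heterologous transmembrane segment is a good fallback.

Hold off sorting, since a shoulder often means the whole population is dim. Plot Alexa 647 against GFP in your existing files: if only the greenest cells stain, sorting may help once the staining is optimised.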